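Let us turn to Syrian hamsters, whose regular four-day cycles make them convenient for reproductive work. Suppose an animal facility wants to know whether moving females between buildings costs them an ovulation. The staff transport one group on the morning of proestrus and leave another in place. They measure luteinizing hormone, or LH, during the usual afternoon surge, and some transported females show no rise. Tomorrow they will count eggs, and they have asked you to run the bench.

Search the full length of both oviducts before you say that any female failed to ovulate, and write down where every egg lies. The ampulla, where we habitually look, is only a temporary stop. If an animal ovulates ahead of schedule, her eggs may have left it by morning, and her LH may be flat during your sampling window. Both observations assume normal timing, so both can mislead you together.

Here is how you proceed. First, take out the two oviducts whole, each with its ovary and a bit of uterine horn. In mice we do this some 16 to 17 hours after the expected LH peak. For hamsters, verify your chosen hour with the untransported controls, which should have swollen ampullae full of eggs in cumulus.

Second, put the tissue in buffered saline under a dissecting microscope, nick each swollen ampulla, and count.

Third, and this is the step to remember, follow every unswollen or empty ampulla by needling open the rest of the tube. Note number, position and any damage.

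Fourth, sort the animals. Eggs in the ampulla were released about on time. Eggs lower down were possibly released early. If both tubes are empty after a complete search, you have detected no ovulation so far, though it might have come later.

Fifth, judge the surge on its own. You can take proestrous morning LH in your assay and set the threshold three standard deviations above its mean.

Finally, make a table of surge status against egg category, and expect occasional mismatches. Vaginal signs of estrus will not resolve them, because they reflect steroid exposure and do not prove egg release.

Keep your claims modest. This warning rests on scant evidence from mice, the mechanism is unknown, and position does not prove an early surge. To learn whether your hamsters really ovulate early, transport another group and look sooner.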